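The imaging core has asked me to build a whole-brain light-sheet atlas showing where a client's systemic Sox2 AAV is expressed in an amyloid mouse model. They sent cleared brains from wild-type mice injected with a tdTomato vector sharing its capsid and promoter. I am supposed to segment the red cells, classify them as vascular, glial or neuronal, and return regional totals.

However well I segment these brains, I'll have an atlas of tdTomato in healthy mice. A systemic vector must pass through vessels that amyloid disease and Sox2 might each alter, so the same capsid and promoter could yield a very different map. Only the right samples can settle that. I'll request amyloid mice given the real Sox2 construct under treatment conditions, collected early and late, and stain for delivered Sox2 and cell markers. Reporter brains from both genotypes will serve as comparisons.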